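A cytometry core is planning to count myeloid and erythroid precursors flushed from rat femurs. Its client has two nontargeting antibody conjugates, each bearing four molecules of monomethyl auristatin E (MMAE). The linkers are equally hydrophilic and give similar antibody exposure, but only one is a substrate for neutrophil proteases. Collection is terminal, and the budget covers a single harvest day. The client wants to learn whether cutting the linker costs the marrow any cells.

The harvest day follows from how cells are lost. As a working model, write the deficit after n doses as D(n) = H(n) + C(n). Here H is injury from nonspecific uptake, which appears early and grows with hydrophobicity, and C is injury from cleavage, which seems to accumulate slowly.

Matching makes H about equal for both conjugates, and C is near zero for the resistant one. Subtracting their deficits therefore leaves C(n). Because C(1) may be smaller than the variation between rats, the customary first-week harvest can show nothing, however precise the cytometer. The design must let n grow.

Accordingly, inject vehicle or conjugate at 10 mg/kg intravenously on days 1, 8, 15 and 22, using five or six rats per group, and harvest on day 29. Compare absolute precursor counts per femur between conjugates, and section the sternum and other femur for confirmation.

The model rests on little data. Check it with blood neutrophils and reticulocytes before dosing on days 8 and 22 and at harvest. It predicts early agreement and later separation.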